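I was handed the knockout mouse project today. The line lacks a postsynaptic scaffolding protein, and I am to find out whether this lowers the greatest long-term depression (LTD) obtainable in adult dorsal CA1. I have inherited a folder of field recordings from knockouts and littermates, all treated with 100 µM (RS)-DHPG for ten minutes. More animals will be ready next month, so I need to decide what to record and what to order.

In adult rat CA1, 100 µM DHPG produces only about half the attainable LTD, even though it nearly saturates receptor assays. If mice are similar, my inherited recordings sit on the steep part of the curve, where reduced sensitivity would look just like a lower ceiling.

I therefore need separate slices from each genotype at 0, 10, 30, 100, 300, 1,000 and 3,000 µM, all cut alike from the same level. If animals run short, 1 mM takes priority. That uses about 3.7 mg per 20 ml, which I will dissolve freshly in saline before checking the pH.

I will measure LTD as the percentage fall in the gradient of field EPSP slope against fibre volley amplitude, 40 minutes after treatment. Then I will fit Hill curves with free slopes and test maxima and EC50 values separately.

The rat evidence is slim and may not transfer, so I need my top two concentrations to agree and the fit to constrain the plateau. I also need stable volleys and block by combined mGlu1 and mGlu5 antagonists before trusting millimolar responses.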